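Modest histone methylation in solvent-treated, Chlamydia-infected cells might suggest that infection does little. But replacing the medium to add the solvent itself lowers these marks, possibly by restoring cofactors for their removal. Untouched wells expose the loss. More generally, a preparatory step can consume the very signal that an experiment needs.

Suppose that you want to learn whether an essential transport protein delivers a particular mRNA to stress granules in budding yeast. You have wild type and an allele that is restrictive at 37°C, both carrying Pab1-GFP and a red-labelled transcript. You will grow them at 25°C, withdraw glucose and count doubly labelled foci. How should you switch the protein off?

This preparation will also reach the controls and could drain their signal.

| Infected cells | Yeast |
|---|---|
| Medium replacement | Temperature shift |
| Refreshed solvent wells | Shifted wild type |
| Fewer marks for a drug to reduce | Fewer granules for the mRNA to enter |
| Untouched wells | Cultures kept at 25°C |

With few granules in either strain, you could overlook a delivery defect.

An hour at 37°C can suppress granule formation, so use about ten minutes in prewarmed 37°C medium, then ten without glucose. Confirm inactivation, and try an hour at 33°C if it is incomplete. If shifted wild type has far fewer granules than unshifted, lessen the heating and keep starvation at ten minutes.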